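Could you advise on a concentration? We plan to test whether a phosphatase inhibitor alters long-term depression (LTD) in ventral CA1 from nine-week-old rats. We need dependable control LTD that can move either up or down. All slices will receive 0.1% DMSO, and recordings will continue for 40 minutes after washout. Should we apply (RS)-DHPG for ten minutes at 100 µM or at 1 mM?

People often ask about solvent effects, but your DMSO is matched across groups.

What I would examine is the job that the standard dose is being given. A dose partway up a response curve misleads when its effect is read as everything the tissue can do. In adult rat CA1, 100 µM induces only around half of the possible LTD, with an EC50 of about 70 µM in ventral slices and 120 µM in dorsal ones. Someone seeking the dorsal maximum would need roughly 1 mM, confirmed against 3 mM.

You, however, want room for change in both directions, and reliable, submaximal LTD is just what the customary concentration provides. At 1 mM, an enhancement could be hidden by the ceiling. Use 100 µM for ten minutes, interleave inhibitor and control slices, and compare them at 40 minutes.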